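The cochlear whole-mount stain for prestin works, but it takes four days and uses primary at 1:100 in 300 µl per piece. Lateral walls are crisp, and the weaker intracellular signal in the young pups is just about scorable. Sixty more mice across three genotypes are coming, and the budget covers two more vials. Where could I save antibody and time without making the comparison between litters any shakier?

Cut the volume first and keep 1:100, because the faint intracellular signal will be the first casualty of dilution or shorter incubation.

- Use 50 to 75 µl per piece in capped PCR tubes, gently rocking with the tissue submerged. At 50 µl, sixty mice with three pieces each need 90 µl of antibody instead of 540 µl.
- Stain one cochlea per mouse, and only the same turn if that answers your question. Keep the other ear as backup.
- Save time around the primary incubation, with a one-hour block, two hours in secondary at room temperature and three 15-minute washes at each stage.
- Buy both vials from one lot, then pool and aliquot them. Avoid reusing diluted primary, since its strength drifts between runs.

Before switching, compare old and new protocols on the left and right ears of three or four of the youngest pups, scoring the intracellular signal blind. If it weakens, go up to 100 µl and restore the original secondary incubation, which still saves two thirds of the primary.

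Batching will probably save the most time. Keep fixation and any decalcification constant within each age, hold tissue briefly in PBS with azide at 4°C, and run all three genotypes together. Include a spare piece from a reference litter each time, keep imaging settings fixed, and account for litter in the analysis.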